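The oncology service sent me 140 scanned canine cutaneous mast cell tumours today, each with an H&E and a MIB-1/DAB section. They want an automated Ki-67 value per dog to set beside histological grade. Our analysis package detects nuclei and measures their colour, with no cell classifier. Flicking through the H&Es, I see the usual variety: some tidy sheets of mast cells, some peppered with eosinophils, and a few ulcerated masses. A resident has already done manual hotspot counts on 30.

My first thought is that eosinophils don't divide, so they can only dilute the index. But that assumes they stay blue. Granulocytes often turn faintly brown nonspecifically, and reactive stroma labels too. Whenever those cells score positive more often than the tumour cells, the percentage goes up, which is easy in such slowly proliferating tumours. Switching to all positives per mm² would keep the same false counts. I need to separate nuclei by intensity.

1. I'll outline each whole tumour, leaving out ulcers, adnexa, large vessels and lymphoid aggregates.
2. I'll record inflammatory cells relative to tumour cells as negligible (under 1%), mild (1–10%) or marked (over 10%).
3. I'll measure mean DAB at each nuclear centre to limit edge and background signal.
4. With 0 darkest and 255 lightest, I'll start with strong below 70, moderate 70–120, weak 120–170 and negative above 170. Since OD = log10(255/value), strong is above about 0.56. I must check our package's scale.
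5. I'll tune those limits on eosinophil-rich slides until recognisable granulocytes miss the strong class and clearly labelled tumour nuclei stay in it. This deserves the most care. Before locking the limits, I'll compare intensities across protocols and scanners.
6. My main output will be strong nuclei divided by tumour area in mm². I'll also save percent positive and every class count, since I'm omitting paler cycling cells.
7. I'll inspect overlays in granulocyte-rich patches and compare with the resident's counts. Then I'll flag markedly inflamed cases as unreliable and rerun the grade comparison without them.

If our granulocytes turn out to be unstained, dilution applies after all and the restriction gains less. I can't call the strong class tumour-specific without KIT/Ki-67 double labelling. I'll also tell the clinicians that hotspot cutoffs won't carry over, and that evidence linking this measure to survival is exploratory.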